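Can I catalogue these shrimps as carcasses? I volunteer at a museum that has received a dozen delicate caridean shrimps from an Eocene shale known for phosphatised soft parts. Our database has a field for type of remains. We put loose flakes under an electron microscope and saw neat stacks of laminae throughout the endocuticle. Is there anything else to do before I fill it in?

Entering "carcass" now could turn shed skins into dead shrimps in your database. The lamination rule comes from robust lobsters, and thin-shelled prawns can moult with all that layering preserved. The evidence is slim and may not cover your species, but I wouldn't even write "probably" without checking independently identified moults.

Find out first whether similar shrimps from that shale normally preserve muscle. Then look for it across each whole fossil, using daylight and a 365 nm lamp. Finding it gives you a carcass, though glow alone won't do, since cuticle also shines.

For those that seem hollow, borrow a spectrometer with a 410 nm long-pass filter. Read several areas of about a square millimetre, divide each spectrum by its highest value, and compare with definite muscle and cuticle from your shale.

If muscle is normally there but verifiably missing from a well-exposed body, enter "moult". An absent carapace with everything else connected backs this up, assuming quiet water and fast burial. Otherwise enter "indeterminate", and put your evidence in the comments.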